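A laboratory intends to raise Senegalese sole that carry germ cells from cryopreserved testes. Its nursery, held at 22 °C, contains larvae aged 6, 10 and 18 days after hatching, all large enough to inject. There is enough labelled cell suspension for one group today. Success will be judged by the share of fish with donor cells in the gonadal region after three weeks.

**Question 1. Which group should receive the cells, and how should individuals be picked?**

Use the ten-day-old group, because it should be on the threshold of metamorphosis. Confirm this under a microscope, choosing animals of about 5.2 mm that have just begun to change. Slight eye migration is acceptable, whereas complete settlement means that a larva is too advanced.

**Question 2. What would be lost by choosing the youngest for their immature immunity, or the oldest for their size?**

Either choice could reduce incorporation by more than half. About a quarter of hosts take up cells when injected at the start of metamorphosis, compared with around a tenth or fewer at those other stages. Immune immaturity alone therefore does not predict success.

**Question 3. How should the laboratory check its choice?**

It should calculate positives divided by larvae examined at three weeks, using uninjected siblings to recognise autofluorescence and reporting survival separately. Because evidence on the exact optimum is sparse, later runs should include slightly younger and older hosts from several spawns.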